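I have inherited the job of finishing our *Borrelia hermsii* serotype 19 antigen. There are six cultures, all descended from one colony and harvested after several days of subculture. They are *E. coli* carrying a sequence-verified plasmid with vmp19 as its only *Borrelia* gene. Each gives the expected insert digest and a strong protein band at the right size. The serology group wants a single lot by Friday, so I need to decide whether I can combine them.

Could these have drifted to other serotypes? I would expect that of *B. hermsii* itself, which copies silent vmp genes into its expression locus whether or not antibodies are present. Even from SCID mice, most day-10 cultures would be mixed, and I would pilot an earlier harvest, remembering that day 3 has support only from immunocompetent animals.

My cells, however, are *E. coli* with one cloned gene and no silent copies to draw on. They cannot switch serotype. I will combine the six, purify the protein and run our normal immunoblot.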